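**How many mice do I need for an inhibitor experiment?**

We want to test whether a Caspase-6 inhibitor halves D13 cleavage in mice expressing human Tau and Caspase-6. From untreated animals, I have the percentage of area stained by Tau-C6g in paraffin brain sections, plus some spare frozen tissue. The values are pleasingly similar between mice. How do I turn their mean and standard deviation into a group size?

**Best answer:** Your numbers come from Tau-C6g on paraffin sections, where it stains even mouse brain without its epitope. A perfect inhibitor might leave that signal unchanged, so don't calculate power from it.

First run your frozen tissue on a denaturing western, using Caspase-6-cut recombinant human Tau as the reference. Look for a Tau-sized band that wild-type brain and intact recombinant Tau both lack. If it is reproducible and quantifiable, use its variability instead. If it is missing, cleavage remains possible, because this blot can miss brain-derived fragments, but you have no usable endpoint yet.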